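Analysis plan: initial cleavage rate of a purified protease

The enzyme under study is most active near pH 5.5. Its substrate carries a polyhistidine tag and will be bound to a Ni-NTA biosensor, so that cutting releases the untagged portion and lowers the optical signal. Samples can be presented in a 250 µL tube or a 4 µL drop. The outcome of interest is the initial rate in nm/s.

The loaded sensor will get a 60-second tube wash, then a 30-second wash in a fresh drop, which we will replace with a drop of protease. Staying in tubes would inflate the rate, because mild acid lets uncut substrate escape the nickel. That net loss essentially ceases in a drop, probably through rebinding, so the baseline should be level.

We will report the early linear rate of decline, at about 2 to 10 seconds, minus a drop blank. Because this behaviour is only lightly tested, we will first confirm that our buffer gives flat traces.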